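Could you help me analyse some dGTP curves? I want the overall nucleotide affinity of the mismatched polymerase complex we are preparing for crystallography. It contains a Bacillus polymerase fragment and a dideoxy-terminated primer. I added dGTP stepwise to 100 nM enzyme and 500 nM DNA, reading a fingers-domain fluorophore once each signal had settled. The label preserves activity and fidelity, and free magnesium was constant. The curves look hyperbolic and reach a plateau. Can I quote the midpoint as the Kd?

Yes, the ordinary binding fit is appropriate. Midpoints need extra scrutiny when they come from incorporation rates, which may keep climbing after the active site is occupied, possibly because another nucleotide stimulates chemistry. Your primer has no 3′-OH, so there is no incorporation to stimulate. You have measured equilibrium binding to the very complex you want to describe.

1. Subtract the buffer blank, then correct each reading for dilution by multiplying by the current volume divided by the starting volume.

2. Check absorbance at the excitation and emission wavelengths. If it is appreciable, apply the usual inner-filter correction. For modest absorbance in a standard 1 cm cell, multiply by 10^((Aex + Aem)/2).

3. Fit F = F0 + ΔF[N]/(Kd + [N]), where [N] is dGTP concentration, F0 is the starting fluorescence and ΔF is the change at saturation. Let all three parameters vary.

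4. Compare the fitted Kd with the concentration of enzyme–DNA complex. If it is far above 100 nM, total dGTP is a good approximation to free dGTP. Otherwise, use the quadratic binding equation to allow for depletion.

5. Look for trends in the residuals, and confirm that you have several points on either side of the midpoint. Fit independent titrations separately to estimate uncertainty.

6. Report the value as the net Kd, together with the primer, mismatch, temperature and free magnesium concentration. It includes both initial binding and fingers closure, so it is the overall affinity you asked for.

For the crystallization mixture, estimate occupancy as [N]/(Kd + [N]), using free dGTP. A free concentration of ten times Kd gives about 90% occupancy under the same solution conditions. Add enough extra dGTP to cover what the concentrated protein will bind, and go ahead with your preparation.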